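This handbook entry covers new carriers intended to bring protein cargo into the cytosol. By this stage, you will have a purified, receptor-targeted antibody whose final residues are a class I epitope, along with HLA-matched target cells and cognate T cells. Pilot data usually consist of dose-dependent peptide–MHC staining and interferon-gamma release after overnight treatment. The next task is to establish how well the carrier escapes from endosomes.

Presentation reports cytosolic entry only if the epitope needs cytosolic processing to be displayed. An epitope with a finished C-terminus can load surface MHC-I while still attached to its antibody, so much of the pilot signal may be background. Controls can reveal this, but only a new construct removes it.

1. Extend the epitope with native downstream sequence, aiming for 13–16 residues. This is the decisive change, because it blocks outside loading and requires a proteasomal cut. Use at least seven, since shorter tails can prevent presentation even after uptake.
2. Place about 15 native upstream residues after the linker. A minimal epitope joined directly to a glycine-serine linker may not be presented.
3. Make several tail lengths, such as 7, 10, 13 and 16. The guidance rests on one epitope and platform, and the upstream length has not been optimized.
4. Treat cells with each fusion for 3 hours at 4 °C and, separately, for 18 hours at 37 °C. Begin near 4 µM for staining or 0.2–1 µM for T cell assays. Cold suppresses uptake, so select the strongest fusion that is positive warm and negative cold.
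5. Test the same peptide on an escape-deficient carrier, and the active fusion on receptor-negative cells with the correct HLA. Both should give background, because delivery needs both uptake and escape.
6. Knock out TAP. Presentation should fall substantially, because TAP carries cytosolic peptides into the ER.
7. Inhibit the proteasome, ERAP1 and ER-to-Golgi transport separately. Each block should nearly abolish T cell activation while sparing the response to pulsed minimal peptide. Partial inhibition suggests mixed routes. Measure interferon-gamma, because drug toxicity confounds lysis.

These precautions chiefly concern delivery measurements in culture. A fusion that fails them may still act against tumors in animals.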